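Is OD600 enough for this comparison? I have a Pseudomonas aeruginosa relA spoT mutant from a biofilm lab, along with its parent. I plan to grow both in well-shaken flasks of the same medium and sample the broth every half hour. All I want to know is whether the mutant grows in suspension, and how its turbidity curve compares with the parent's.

Yes, ordinary growth curves will answer that.

The extra work associated with these mutants arises when they are scored for biofilm. In flow cells grown for three days and flushed, they leave residual aggregates where the parent builds structures. Counting everything there might include loose cells, and washing might remove weak biofilm. That is why you would watch for drift, image both strains before and after the same flush, and give both biomass ratios if they differed.

You are sampling shaken broth, and suspended cells are exactly what you mean to measure. None of your signal is being called biofilm, so an attachment test has nothing to resolve.

Start independent cultures of each strain at the same OD, blank against the medium, and dilute samples that exceed your instrument's linear range. Plot ln(OD600) against time and fit the straight portion. Its slope is the growth rate, and ln(2) divided by that slope is the turbidity doubling time. Go ahead with the flasks and report those rates alongside the final densities.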